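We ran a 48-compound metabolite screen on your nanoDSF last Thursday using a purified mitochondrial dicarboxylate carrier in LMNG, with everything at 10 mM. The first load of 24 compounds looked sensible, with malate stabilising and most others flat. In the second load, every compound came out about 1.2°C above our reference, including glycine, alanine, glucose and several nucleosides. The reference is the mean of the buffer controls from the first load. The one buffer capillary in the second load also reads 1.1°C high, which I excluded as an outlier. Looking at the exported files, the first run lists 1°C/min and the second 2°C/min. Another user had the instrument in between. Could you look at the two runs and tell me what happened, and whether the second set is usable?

The faster ramp almost certainly explains it, and the second set is probably usable. I don't have the files here, but faster heating raises the apparent Tm of irreversibly unfolding proteins, and your buffer capillary rose too. The setting probably carried over from the other user.

1. Reinstate that capillary as the second load's reference. The compounds then shift by about 0.1°C, so they are effectively flat.
2. Treat this as provisional, since it rests on one control, and don't pool raw Tm values across runs.
3. For reportable numbers, repeat the load at 1°C/min with three buffer controls and malate, which confirms the protein still responds. If buffer still reads high, compare a fresh aliquot and buffer.

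Reload your saved method before each run.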